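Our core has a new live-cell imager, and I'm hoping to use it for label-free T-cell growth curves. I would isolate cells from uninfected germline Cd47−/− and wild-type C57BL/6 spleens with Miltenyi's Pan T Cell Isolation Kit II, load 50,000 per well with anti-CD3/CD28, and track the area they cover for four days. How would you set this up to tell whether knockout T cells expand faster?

Pair the imager with flow cytometry, because covered area cannot tell you which lineage is growing. Your isolation will retain immature NK cells, which do not display the antigens the cocktail targets, and the knockout wells will start with more. Within two days NK1.1+ cells will be dividing too, more strongly in those same wells. A steeper curve could therefore appear without faster T-cell growth.

On isolation day, Fc-block a sample from each mouse and stain for viability, CD3, CD4, CD8, NK1.1 and CD122. Set the NK gate on unseparated splenocytes. Load 50,000 divided by the live CD3+ fraction, so that T-cell numbers match.

Matching the input still leaves the contaminants in the pictures. Prepare companion wells with a division dye, harvest them on days two through four, restain, and measure dilution in the NK1.1-negative CD4+ and CD8+ populations.

Should carryover be heavy or lopsided, run sorted CD4+ and CD8+ cells alongside and require the difference to hold there. Present the kit-product images as whole-culture growth, and base your T-cell conclusion on the gated companion wells.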